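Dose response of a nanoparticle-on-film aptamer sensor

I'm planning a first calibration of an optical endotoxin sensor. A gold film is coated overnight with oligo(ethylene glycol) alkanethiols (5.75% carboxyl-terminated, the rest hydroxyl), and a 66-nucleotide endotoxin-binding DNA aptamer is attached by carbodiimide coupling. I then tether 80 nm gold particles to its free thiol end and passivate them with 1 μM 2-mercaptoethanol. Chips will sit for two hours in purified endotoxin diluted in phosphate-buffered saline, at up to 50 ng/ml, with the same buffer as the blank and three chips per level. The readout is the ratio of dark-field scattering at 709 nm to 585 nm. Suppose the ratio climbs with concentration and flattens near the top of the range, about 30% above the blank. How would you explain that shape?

Your readout mainly reports the gap between particle and film. An 80 nm gold sphere couples to its image charge in the gold, and as the gap narrows, the coupled resonance moves to the red and scattering near 709 nm gains relative to 585 nm. A rising ratio is therefore what you would expect if the aptamer adopts a more compact shape on binding endotoxin and draws the particle down.

I did consider whether other material sticking to the gold or DNA could raise the local refractive index and mimic that shift. It would need to be present in appreciable amounts and increase with dose. Your samples contain only purified endotoxin in the same buffer as the blank, so there is no abundant protein to do this, and the ethylene glycol layer resists adsorption anyway. That question belongs to later work with real samples.

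Endotoxin itself could add some refractive signal or adsorb nonspecifically, since it is amphiphilic. At 50 ng/ml its effect on the bulk index is negligible, and its negative charge and your hydrophilic coatings discourage indiscriminate coating. Bound molecules near the gap may contribute, but the resonance is so sensitive to distance that movement of a nanometre or so is the more likely main cause. A scrambled-sequence chip would test the specificity directly.

I would read the curve as saturable binding. More endotoxin folds more aptamers, bringing more particles closer to the film and raising the ratio. It flattens as the accessible, responsive aptamers become occupied and the particles reach the limit of their travel. The 30% rise is the full response of this surface, averaged over responsive and unresponsive particles. Use the rising portion for calibration, and treat its midpoint as an apparent value for your two-hour incubation, since transport and multiple tethers can separate it from the true dissociation constant.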